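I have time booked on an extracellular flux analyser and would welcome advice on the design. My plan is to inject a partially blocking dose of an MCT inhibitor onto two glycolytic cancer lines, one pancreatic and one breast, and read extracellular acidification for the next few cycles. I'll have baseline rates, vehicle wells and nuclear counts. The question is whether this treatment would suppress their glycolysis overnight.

Your analyser's signal comes from acid reaching the medium. Lactic acid efflux depends on both membrane permeability and the gradient driving it, so an early dip need not mean that production has slowed. Glycolytic pancreatic cultures keep nearly normal overnight output despite a large acute cut in permeability, perhaps because lactate accumulates and steepens the gradient. Different labs get different answers, and breast lines can remain suppressed, even without detectable internal acidification. Check each of yours as follows.

Most importantly, add a long recording. Follow medium pH over dense treated and vehicle cultures for 16 hours, using just 2 mM HEPES plus 2 mM MES for buffering. Convert each pH step to acid by multiplying by buffering capacity, total the steps, and compare with a final lactate assay. Look at the whole course, because the growing acidity restrains controls too.

Then establish what the drug does to transport. Bathe cells containing a pH dye in 30 mM lactate for five minutes and jump to lactate-free solution, with inhibitor in both. Use a fast perfusion rig, as slow mixing underestimates permeability; 25 milliseconds works. Calculate (initial pH rise per unit time × intrinsic buffering capacity)/(internal protons × internal lactate), using concentrations and setting lactate to 30 mM × 10^(intracellular pH − loading pH). Repeat after overnight dosing, which can bring up another MCT isoform.

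Also read intracellular pH at each dose you use, since an acidic cytoplasm slows glycolysis. To learn whether that matters here, raise it with low-chloride medium while external pH stays fixed. Lowering medium pH would confound the test by inhibiting MCTs.

If either line's output remains depressed, review its counts and intracellular pH, and test added L-lactate at matched pH. Favour export limitation when flux drops in proportion to permeability at constant intracellular pH. Where output holds and permeability stays low, conclude that the drug works but does not suppress glycolysis, whatever the first cycles show.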